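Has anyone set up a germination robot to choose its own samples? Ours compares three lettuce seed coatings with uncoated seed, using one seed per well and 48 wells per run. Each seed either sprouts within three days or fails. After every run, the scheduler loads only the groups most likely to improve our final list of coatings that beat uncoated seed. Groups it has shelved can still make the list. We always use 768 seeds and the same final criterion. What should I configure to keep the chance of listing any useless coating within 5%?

Lengthen the opening period in which all four groups are loaded. Simulate your scheduler with identical germination rates and 768 seeds, adding one opening run at a time until at most 5% of simulations list any coating. Your fixed total and criterion do not guarantee that rate. Shelving groups by expected loss can raise it, probably because a lucky coating or unlucky control keeps its early estimate. The required delay depends on your setup, so confirm it with fresh simulations. Check power next, and tune any threshold for finishing early only after that.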